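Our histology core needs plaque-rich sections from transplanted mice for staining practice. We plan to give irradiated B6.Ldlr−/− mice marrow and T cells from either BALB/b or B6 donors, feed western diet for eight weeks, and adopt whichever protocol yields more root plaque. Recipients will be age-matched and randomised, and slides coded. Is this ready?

Biased scoring would be the usual complaint, but coding the slides deals with it.

You are changing compatibility and cell ancestry together, which ordinarily makes it hard to say which produced a result. BALB/b grafts can give less plaque than B6 grafts even while their T cells aggravate it, probably because they carry inherited resistance. Someone studying alloreactivity would therefore need same-donor marrow with and without T cells.

You, however, are choosing between complete protocols by their yield. Donor background may well contribute, but it will contribute again whenever you use the winner, so it cannot mislead your choice.

Run the two groups as planned. Labs get mixed results, so let your own comparison check the ranking. Measure plaque at the same root levels in every mouse, and adopt the protocol that gives more.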